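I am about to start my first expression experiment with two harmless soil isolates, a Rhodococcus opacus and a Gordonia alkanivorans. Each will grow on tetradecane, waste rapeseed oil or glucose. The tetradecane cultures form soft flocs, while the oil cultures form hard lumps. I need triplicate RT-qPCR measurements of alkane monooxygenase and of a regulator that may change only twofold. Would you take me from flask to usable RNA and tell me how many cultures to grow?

Success depends mainly on pairing a very high lysozyme dose with a silica column. These cells look as though they need force, but steel beads mostly give degraded RNA or none, and freeze-thawing is ineffective.

1. Pellet about 10 mg of wet biomass and pipette off every drop.

2. Rinse the hard lumps from oil with 500 µL of 0.1% Tween 80, followed by 500 µL of 0.5% NaCl. The other cultures need no rinse.

3. Disperse the cells in 100 µL of 40 mg/mL lysozyme and keep them at 37 °C for one hour. Do not cut the concentration or the time, since mild treatments can fail. Leave out SDS, which adds nothing useful.

4. Add your column kit's lysis buffer and finish as the manufacturer directs. Expect intact RNA nearly every time. Using TRIzol here is likely to spoil the preparation.

5. Digest with DNase and run reactions without reverse transcriptase, because a lot of DNA can come through.

6. Check quality. A 50 µL eluate should contain roughly 100 to 500 ng/µL, with A260/280 above 1.8 and A260/230 of 2.0 or more. On a gel, the 23S to 16S intensity ratio should be near 1.4 to 1.5. Suspect degradation if it is 1 or below, or if the lane smears.

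7. Before the main experiment, pilot both strains on all three substrates to estimate the usable fraction, p. The procedure rests on one laboratory's experience with one kit, and surface hydrophobicity will not tell you which cultures will fail. With independent failures, four cultures give at least three good preparations with probability p⁴ + 4p³(1 − p). That is about 95% when p is 0.9, so four per condition will do. Grow five if p is closer to 0.8.

8. For the regulator, first compare your results with those from portions stabilized at harvest. Strong induction should remain visible, but it is not known whether a twofold change survives the warm incubation.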